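Dear student,

Anyone sizing chromosome ends on a gel might assume that fragment length is telomere length. In mice, though, the enzyme cuts far inside the chromosome, leaving ten or more kilobases of other DNA attached, so short telomeres look much too long.

Sludge testers are similarly tempted to call all vanished dissolved carbon biodegradation. Some leaves solution without being metabolised, probably by sticking to sludge or glass, and the microbes get undeserved credit. In both cases, one contributor is awarded the whole total.

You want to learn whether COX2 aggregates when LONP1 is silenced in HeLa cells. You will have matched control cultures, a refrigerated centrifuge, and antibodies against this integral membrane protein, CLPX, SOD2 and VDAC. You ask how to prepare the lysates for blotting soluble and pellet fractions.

Your pellet is such a total. Its counterpart to the extra DNA or unmetabolised carbon is easily dispersed material, perhaps membrane remnants or loose assemblies, which would exaggerate aggregation. Unlike the telomere offset, it has no standard size to subtract.

After LONP1 depletion, COX2 can pellet from mild detergent yet be largely freed by sonication, so prepare it both ways. Extract at 2 mg/mL in 1.5% dodecyl maltoside for 30 minutes on ice. Give half of each lysate eight 5-second pulses, keeping it cold, then spin both halves at 20,000 × g for 15 minutes. Choose a power that extracts SOD2 and VDAC but leaves CLPX in the knockdown pellet, and call COX2 aggregated only if its excess stays there too.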